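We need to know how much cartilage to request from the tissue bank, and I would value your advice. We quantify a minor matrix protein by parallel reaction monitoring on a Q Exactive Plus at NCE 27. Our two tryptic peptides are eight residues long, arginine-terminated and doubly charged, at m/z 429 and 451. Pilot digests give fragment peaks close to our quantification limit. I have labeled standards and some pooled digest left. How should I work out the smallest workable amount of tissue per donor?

Settle the collision energy before calculating tissue needs, because your present setting may be wasting signal and inflating the request. For these precursors, NCE 27 corresponds to a direct CE of about 21-22. Such peptides generally yield most at around half that, 10-12, probably because harsher collisions destroy their readily formed fragments.

Spike the standards into your pool and acquire at direct CE 10, which is the bottom of the instrument's range. Go up 2 units with each injection, stopping after a clear decline. Examine the ten or so largest fragments singly and together. The highest response may well be the first, with no interior peak, in which case use 10 and document it as the instrument limit. Base the final choice on an interference-free quantifier while retaining measurable qualifiers.

This guidance comes from limited data, so verify the gain against NCE 27 with three injections each. Then run a dilution series in matrix to establish the new quantification limit. Request enough cartilage to put your lowest expected donor comfortably above it, allowing for preparation losses.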